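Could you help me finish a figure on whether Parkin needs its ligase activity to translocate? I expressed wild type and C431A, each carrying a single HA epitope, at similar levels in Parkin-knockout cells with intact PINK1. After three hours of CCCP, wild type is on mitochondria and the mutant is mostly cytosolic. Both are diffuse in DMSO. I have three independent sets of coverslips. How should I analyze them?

Go ahead with the direct comparison. Dead Parkin can give a misleading picture when fused to something that self-associates, such as GST or Ash, because the assemblies accumulate on scarce phospho-ubiquitin without making more. Your HA epitope does not self-associate, so that problem does not arise.

Score over 100 cells per condition in each set, and plot the percentage with mitochondrial Parkin beside the DMSO controls. If the counts match your impression, conclude that efficient recruitment under these conditions requires ligase activity, as expected when ubiquitination supplies additional docking sites.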